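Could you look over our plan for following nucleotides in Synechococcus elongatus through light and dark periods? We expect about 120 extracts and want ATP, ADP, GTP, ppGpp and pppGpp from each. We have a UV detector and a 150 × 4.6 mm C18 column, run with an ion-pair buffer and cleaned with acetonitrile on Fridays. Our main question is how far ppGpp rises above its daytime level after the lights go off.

The most important change is to add EDTA cleaning. Acetonitrile leaves behind divalent metals, which probably explain why ppGpp can split and read low within 30–50 injections. That timing rests on limited E. coli experience, so check it with your material.

1. Inject a ppGpp standard at the outset and every ten runs, tracking area, width and symmetry. ATP cannot stand in for it.
2. Verify that your column accepts pH 8. Starting at intervals of 20–25 injections, pass through 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA (pH 8.0), and straight afterward 30 mL of 5% acetonitrile. Only then use strong solvent, which would otherwise precipitate EDTA. Re-equilibrate with ion-pair buffer.
3. Spike extracts at plausible day and night levels, because even a clean column may miss daytime ppGpp and all pppGpp.
4. If it does, measure those two on a 5 µm, 150 × 4.6 mm strong anion-exchange column. Run 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile isocratically at 1.5 mL/min, reading at 252 nm.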